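Dear colleague,

Anyone comparing two proteins in a binding assay would assume that identical cold incubations make a fair test. But a truncated protein can be destroyed in the lysate, possibly by the proteasome, while the intact one lasts. Its missing region then seems essential for binding. Equal handling doesn't guarantee equal survival when samples are still chemically active.

That brings me to your plan.

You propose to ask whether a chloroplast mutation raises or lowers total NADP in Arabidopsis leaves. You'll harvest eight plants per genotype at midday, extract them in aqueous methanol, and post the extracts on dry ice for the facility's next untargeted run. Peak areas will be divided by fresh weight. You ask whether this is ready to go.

Your extraction and queue correspond to that incubation, and the cofactors to the vulnerable protein. Mutant leaves may yield a different chemical mixture, in which more or less NADP survives, and you would credit the difference to the living plant. In cancer cells, untargeted results can point the wrong way despite matched controls, probably because these cofactors degrade and interconvert. I suspect that leaves carry the risk too, though I can't predict the sign.

Please add a second harvest before claiming a direction. No single inhibitor will do here, so try grinding frozen leaves into cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, neutralising after three minutes, and measuring both forms by targeted LC-MS the same day. Validate this with separate NADP+ and NADPH spikes in each genotype, whose recoveries should differ by much less than your effect. Use the panel to check related metabolites, and if the two NADP results conflict, report both and trust the validated one.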